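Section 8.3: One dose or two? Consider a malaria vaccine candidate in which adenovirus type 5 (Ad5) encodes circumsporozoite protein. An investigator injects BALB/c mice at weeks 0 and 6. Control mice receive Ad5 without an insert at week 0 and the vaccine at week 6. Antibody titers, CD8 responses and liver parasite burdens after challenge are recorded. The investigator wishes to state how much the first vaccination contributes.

This question requires a concurrent group given buffer and then vaccine. In mice, empty Ad5 usually reduces or abolishes antibody and CD8 responses to antigens that Ad5 later encodes, so the existing control probably flatters the prime.

On a log scale, subtract the buffer-first mean from the twice-vaccinated mean to obtain the total benefit. Subtract it from the empty-first mean to obtain the vector effect. Antibodies occasionally rise instead, as with epitopes displayed on the capsid fiber, and published findings conflict. Estimate the vector effect yourself, separately for antibodies, T cells and protection.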